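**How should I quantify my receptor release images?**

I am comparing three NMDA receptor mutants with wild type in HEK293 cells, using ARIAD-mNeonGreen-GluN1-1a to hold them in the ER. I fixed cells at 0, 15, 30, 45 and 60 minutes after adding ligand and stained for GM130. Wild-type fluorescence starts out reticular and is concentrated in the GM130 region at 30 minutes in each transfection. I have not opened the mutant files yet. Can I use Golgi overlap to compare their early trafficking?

**Best answer**

Images like these arise because the ligand frees a stored pool of receptors at once. If they enter the Golgi faster than they leave, that region brightens relative to the rest of the cell, and the increase reports arrival.

Some cargo never builds up enough to see. GluN1/GluN2A in HEK293 cells can give a flat GM130 curve while reaching the surface within an hour, which makes surface staining at 60 minutes the useful comparison. Your wild type, however, reproducibly concentrates in the GM130 region. That is exactly what a Golgi readout requires, so go ahead.

1. Use unsaturated images acquired with matching settings, and choose cells by the same criteria for every construct.
2. Outline each cell and subtract background from both channels.
3. Make the Golgi mask from GM130 alone, applying one threshold rule throughout so that receptor brightness cannot influence it.
4. Divide mean mNeonGreen intensity inside the mask by mean intensity in the rest of that cell.
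5. Aim for at least 50 cells per construct and time, drawn from independent transfections, and record which transfection each came from.
6. Plot the wild-type ratios first. Laboratories do not all see the same Golgi behavior, so check that your numbers confirm the rise you see by eye.
7. Compare each mutant's change from 0 to 30 minutes with the wild-type change. You can model log ratios with variant, time and their interaction, accounting for transfection.
8. Inspect the remaining times to distinguish a late peak from one that never develops.

A weaker or later rise supports impaired movement from ER to Golgi. Falling values after the peak may simply mean that receptors have moved onward, so base your main comparison on the rising phase. The images you already have are suitable for this question.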